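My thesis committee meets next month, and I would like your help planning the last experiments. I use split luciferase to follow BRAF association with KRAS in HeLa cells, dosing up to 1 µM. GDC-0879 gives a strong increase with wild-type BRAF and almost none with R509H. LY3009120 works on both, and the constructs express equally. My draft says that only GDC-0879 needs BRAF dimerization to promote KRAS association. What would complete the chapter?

Hold that sentence until you have measured how both drugs bind R509H. GDC-0879 is a type I inhibitor, and this mutation can reduce affinity for that class roughly four- to sevenfold. Type II inhibitors such as LY3009120 can bind it normally and still dimerize it. You could therefore get your pattern even if the drugs had identical dimerization requirements.

Spend your first and greatest effort on binding. Label purified wild-type and R509H kinase domains with a europium anti-tag antibody, measure each one's Kd for a fluorescent ATP-site tracer, and read displacement by each drug with TR-FRET. Use Ki = IC50 / (1 + [tracer]/tracer Kd). Lower the protein concentration if the IC50 comes near it, since depletion can mask a difference. Do not just rescale your data by my estimate, which covers few compounds on an engineered domain and may not explain your whole loss.

Next, collect kinase-domain BRET dimerization curves for both constructs alongside your KRAS assay. Take both assays above 1 µM in proportion to any affinity loss, as solubility and cell health allow. The missing response may reappear farther right.

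Build a table of R509H-to-wild-type ratios for Ki, dimerization EC50 and KRAS EC50, with unnormalized amplitudes beside them. If GDC-0879 binds less well, you cannot assign its lost response to lost dimers. A much larger shift in cells would be a hint, pending evidence of comparable occupancy there. If LY3009120 still induces dimers, its retained response cannot establish independence. Either claim needs intact binding together with abolished dimers.

With the remaining time, ask whether dimer-promoting E586K increases KRAS association in untreated cells, and whether the two cellular potencies correlate across additional inhibitors. Positive answers would let you say that dimerization contributes. Unless a mutant clears both controls, tell your committee that its necessity is still unresolved.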